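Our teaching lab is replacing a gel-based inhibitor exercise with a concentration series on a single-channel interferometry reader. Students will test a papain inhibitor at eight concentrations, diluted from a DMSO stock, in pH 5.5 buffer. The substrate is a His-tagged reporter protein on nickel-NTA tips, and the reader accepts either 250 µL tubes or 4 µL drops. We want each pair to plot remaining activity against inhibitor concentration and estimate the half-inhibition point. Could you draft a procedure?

Most people would set out a row of tubes and dip the tip into each, since that avoids evaporation and changes of vessel. At this pH, however, the tag binds weakly, and a tip in a tube loses a few percent of its substrate per minute without any cutting. Even complete inhibition would seem to leave some activity. In a 4 µL drop, net loss essentially stops, probably because released protein stays close enough to rebind. The final wash and the reaction therefore both belong in drops.

Use one reaction buffer, hold DMSO constant across the series, and shake at 2200 rpm. For each concentration, do the following.

1. Record the baseline in a tube for 30 seconds.
2. Load in a drop until saturated, trying 14 µM reporter for 60 seconds. Aim for equal loading every time.
3. Wash in a tube for 60 seconds. Move on even though the signal is still sinking.
4. Wash for 30 seconds in a fresh drop containing the matching DMSO. The transfer shift happens here, and the trace should then lie level.
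5. Replace this with 4 µL of papain premixed with inhibitor.
6. Fit the linear portion, about 2 to 10 seconds. Calculate rate as −Δsignal/Δtime, and subtract any drop blank, never the tube slope.
7. Divide by the uninhibited rate, plot against concentration, and find where activity is halved.

Beforehand, pick a papain concentration in the range where rate is proportional to enzyme. Leave out blocking proteins, which papain could digest, and keep drops under about five minutes. Some signal will remain after digestion because the tagged stub stays attached.

Drop stability rests on brief runs with one substrate family in high salt. Check that buffer alone and fully inhibited papain read nearly flat on your reader. Chelators, common in papain buffers, or a lower pH may spoil this. If blanks still fall, use another capture chemistry.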